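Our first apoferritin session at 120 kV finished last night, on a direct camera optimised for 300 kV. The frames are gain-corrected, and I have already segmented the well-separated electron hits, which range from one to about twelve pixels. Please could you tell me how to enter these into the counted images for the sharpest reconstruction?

Split the hits by area. Below five pixels, use the intensity-weighted sub-pixel centroid. From five upward, divide one count equally over the hit, so a ten-pixel hit adds 0.1 to each pixel.

Centroids mislead for these bigger hits because dim trailing charge, likely from backscattering, displaces them. The brightest pixel is a clear improvement, and equal division improves further by muting high-frequency noise.

Only one camera model underpins this cutoff, so check where half-map correlation drops across sizes at matched counts and alignments. Then process the new images from motion correction onward.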